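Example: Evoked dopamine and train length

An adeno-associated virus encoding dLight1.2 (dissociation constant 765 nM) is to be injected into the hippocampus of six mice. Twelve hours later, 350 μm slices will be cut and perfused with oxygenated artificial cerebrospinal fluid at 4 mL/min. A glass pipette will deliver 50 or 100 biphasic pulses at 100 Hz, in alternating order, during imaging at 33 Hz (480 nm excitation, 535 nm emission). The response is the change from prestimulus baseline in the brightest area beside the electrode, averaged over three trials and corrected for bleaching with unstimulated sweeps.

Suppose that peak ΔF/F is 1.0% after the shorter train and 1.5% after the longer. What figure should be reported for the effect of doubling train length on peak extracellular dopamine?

Let's put the tempting calculation on the board: 1.5 divided by 1.0 gives a 50% increase. To turn that into dopamine, we need the signal to come from dLight operating well below saturation. With a 765 nM dissociation constant and sparse hippocampal dopamine input, approximate linearity would be reasonable, provided the sensor is there.

Now we draw the timeline. The virus must enter cells, reach the nucleus, uncoat and form a double-stranded template, after which the sensor must be made, mature and reach the membrane. Useful AAV expression normally takes two to several weeks. At twelve hours, we should expect essentially no usable sensor.

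What else could brighten by 1%? Mitochondrial flavoproteins absorb near 480 nm and emit near 535 nm, and trains lasting half a second to a second at 100 Hz can readily change their fluorescence by roughly this amount. Activity also changes light scattering. With little sensor present, these intrinsic signals could account for the whole response, and they too grow with train length.

Do our corrections cancel them? Unstimulated sweeps capture bleaching but lack the evoked metabolic activity. Alternating the order handles drift, while choosing the brightest area beside the electrode does nothing to establish specificity. Taking a ratio simply compares two intrinsic responses.

So we should report no figure for dopamine. Peak ΔF/F rose by 0.5 percentage points, or 50%, most likely through tissue autofluorescence. We should repeat the experiment after roughly three weeks of expression, confirm membrane fluorescence, and check that the response is blocked by a D1 antagonist such as SCH-23390, which blocks dLight, and clearly exceeds that in identically stimulated uninjected slices.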